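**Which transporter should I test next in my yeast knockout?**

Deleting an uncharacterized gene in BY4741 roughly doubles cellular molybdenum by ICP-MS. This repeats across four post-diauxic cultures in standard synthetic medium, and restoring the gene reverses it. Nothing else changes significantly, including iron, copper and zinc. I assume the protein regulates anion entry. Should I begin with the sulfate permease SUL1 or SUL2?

**Best answer:** Check iron status before either. Weak iron uptake, including from inadequate copper import, can elevate Mo without disturbing the other measured metals. Low Fe or Cu would also count as evidence, but neither is required.

Measure chelator sensitivity and iron-regulon expression, then ask whether supplemental iron or copper brings Mo down. Run ftr1Δ and ctr1Δ alongside, because this signature is not well replicated across laboratories. Mitochondrial dysfunction is the next likeliest cause, so streak on glycerol with and without each metal. Turn to the permeases if those tests reveal nothing.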